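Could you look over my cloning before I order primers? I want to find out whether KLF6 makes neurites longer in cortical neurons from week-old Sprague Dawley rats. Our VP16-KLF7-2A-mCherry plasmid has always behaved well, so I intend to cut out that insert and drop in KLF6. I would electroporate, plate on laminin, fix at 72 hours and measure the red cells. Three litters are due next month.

Change the construct before you order. KLF6 can lose over half of its growth effect when followed by 2A-mercury-free reporters of exactly your type, namely 2A-mCherry, and success with VP16-KLF7 offers no protection. You could have bright red cells and a convincing western band, yet miss a real effect.

1. Design the primers to keep the stop codon, and put wildtype, untagged KLF6 under CMV. Use EBFP in that backbone as your control.
2. Supply EGFP on its own plasmid. For 5 µg of DNA, mix 1 µg of EGFP plasmid with 4 µg of KLF6 or EBFP plasmid.
3. Stain a few wells for KLF6. Expect roughly nine in ten green cells or better to overexpress it, so reporter-only cells cost you little. Adjust the mix if overlap is poor.
4. At 72 hours, trace βIII-tubulin in at least 200 green neurons per condition, and compare culture means across your three litters.

The warning rests on limited evidence, and its mechanism is unknown. If you still want the red construct, first show that it matches untagged KLF6 in sister cultures.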